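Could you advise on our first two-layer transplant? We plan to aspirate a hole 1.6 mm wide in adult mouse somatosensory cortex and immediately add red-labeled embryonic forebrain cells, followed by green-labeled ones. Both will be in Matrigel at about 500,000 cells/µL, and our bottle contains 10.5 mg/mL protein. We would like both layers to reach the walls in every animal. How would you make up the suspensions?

Most people would reach for 50% Matrigel to keep the layers firm. Yet even 25-33% tends to leave spaces at the walls and make graft size unreliable. Make both suspensions in one volume of Matrigel plus four of cold medium. Your resulting 2.1 mg/mL should hold despite falling short of standard firm-gel advice. Give the bottom layer 20-30 minutes before adding the top, then wait 10-30 more before sealing. A 1:5 mix may favor vessels at the expense of size. Findings vary by lab, so trial both neighboring ratios too, examining wall contact and area after a fortnight.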